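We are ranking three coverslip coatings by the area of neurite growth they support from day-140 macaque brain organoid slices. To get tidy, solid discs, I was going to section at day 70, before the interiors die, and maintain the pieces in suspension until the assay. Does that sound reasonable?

Wait until day 140 to section, and have the slices on coverslips after 1–3 hours of recovery. Even a few days in suspension can undermine adhesion, so ten weeks could make all three coatings look useless. Accept losing the solid discs. Dead interiors commonly separate during or soon after cutting, and the surviving hoops still anchor and produce neurites. Distribute pieces with healthy borders evenly among your coatings. This guidance comes from sparse qualitative evidence, which you can check by cutting a few spare organoids early and plating both kinds together.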